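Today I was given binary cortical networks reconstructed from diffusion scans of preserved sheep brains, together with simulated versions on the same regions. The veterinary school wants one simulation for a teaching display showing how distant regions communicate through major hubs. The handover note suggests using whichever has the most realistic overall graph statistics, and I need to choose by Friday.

That choice could put the wrong hubs on screen. In humans, the distribution-matching score max(KS) mainly reflects local wiring: relocating short edges at similar length worsens it more, while relocating long edges shifts hubs more. I will instead check the fraction of real long edges recovered, the fraction of simulated long edges that are false, and regional degree rank correlation, with length bands scaled to sheep. Because the human pattern may not transfer, I will also compare shortest-first and longest-first length-matched rewiring, averaging score and correlation over about 30 runs.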